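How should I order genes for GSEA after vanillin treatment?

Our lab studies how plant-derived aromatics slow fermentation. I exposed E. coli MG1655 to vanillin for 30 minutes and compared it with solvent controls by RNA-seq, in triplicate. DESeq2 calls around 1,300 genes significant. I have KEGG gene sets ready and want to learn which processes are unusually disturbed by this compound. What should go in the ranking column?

Best answer: Most people reach for log2 fold change, but that rewards genes that swing under almost any treatment. A doubling in a normally steady biosynthetic gene can be more exceptional than a tenfold jump in a stress gene. Shrinkage and Wald statistics handle replicate noise without modeling this range, which is called transcriptional plasticity (TP).

Estimate it from several hundred normalized, quality-filtered E. coli samples covering diverse conditions. Fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted value.

Next, take your significant genes and fit log10|LFC| against log10(TP), where LFC is log2 fold change. Use LOESS (span 0.5, degree 1), separately for up and down genes. Your ranking column is sign(LFC) × (10^e + 10^m), with e the residual and m that direction's mean fitted value. Sort it in descending order.

Magnitude should correlate positively with TP beforehand, or there is nothing to adjust, and hardly at all afterward. An advantage over Wald ranking is untested, so show both and verify new pathways independently.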